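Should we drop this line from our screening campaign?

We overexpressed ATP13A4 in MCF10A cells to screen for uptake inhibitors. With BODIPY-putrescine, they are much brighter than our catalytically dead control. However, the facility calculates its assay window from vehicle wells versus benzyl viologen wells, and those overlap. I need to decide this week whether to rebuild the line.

Keep the line and change the blocker. Benzyl viologen inhibits native uptake in some cells but can leave uptake from overexpressed ATP13A4 untouched. Your dead control already indicates that the transporter works.

Give the control wells 10 µM methylglyoxal bis(guanylhydrazone) (MGBG), a competing substrate, for 30 minutes before adding 1 µM probe for two hours. Wash, read and recalculate the window. MGBG is nonspecific, may block incompletely and is more toxic to overexpressers, so pilot one plate with a viability check, keeping the dead mutant as your baseline.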